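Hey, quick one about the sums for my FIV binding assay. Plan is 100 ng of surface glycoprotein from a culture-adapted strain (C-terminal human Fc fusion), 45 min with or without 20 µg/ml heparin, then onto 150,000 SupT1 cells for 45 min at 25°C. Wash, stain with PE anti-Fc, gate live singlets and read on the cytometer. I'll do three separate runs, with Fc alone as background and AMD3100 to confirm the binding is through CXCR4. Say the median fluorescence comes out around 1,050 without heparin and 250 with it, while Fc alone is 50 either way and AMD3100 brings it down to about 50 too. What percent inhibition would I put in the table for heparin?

The sum depends on whether the two tubes share the same background and differ only in heparin. Your Fc-alone control reads 50 with and without heparin, so the same subtraction applies to both. That leaves 1,000 units of specific binding without heparin and 200 with it.

One thing that might not cancel is the kind of binding being measured. Culture-adapted FIV glycoproteins can bind cell-surface heparan sulfate as well as CXCR4, and heparin would compete for that too. If a large share of your signal came from that route, the percentage would mix two effects. But independent heparan sulfate binding should survive AMD3100, and your signal falls to background. Essentially all the binding you measure therefore depends on CXCR4.

The other difference from your background control is that the Fc is attached to a glycoprotein, so the tag's position might influence the response to heparin. To account for this result, heparin would have to hide most of the Fc from the antibody, or act on a site created by the fusion. Neither seems likely. The same construct is in both tubes, free heparin is washed away before staining, and the basic V3 region involved in CXCR4 binding gives heparin a natural target on the glycoprotein itself. Fc dimerization could affect avidity, and so the exact potency compared with virions, but that doesn't alter the inhibition measured for this protein.

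Put 80% in the table, from 100 × [1 − (250 − 50)/(1,050 − 50)]. Calculate it within each run using that run's backgrounds, then report the mean and spread of the three. I'd label it as inhibition of CXCR4-dependent glycoprotein-Fc binding to SupT1 cells by 20 µg/ml heparin.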